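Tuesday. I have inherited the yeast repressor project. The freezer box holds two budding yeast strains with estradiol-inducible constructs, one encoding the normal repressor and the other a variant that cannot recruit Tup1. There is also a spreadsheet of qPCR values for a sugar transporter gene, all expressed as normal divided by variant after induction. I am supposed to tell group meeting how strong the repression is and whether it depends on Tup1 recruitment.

What worries me is the denominator. A small ratio could mean that the repressor lowers the transcript, that the variant raises it, or both. The variant has lost one contact and presumably keeps the rest.

I know this matters for YAP1 and WWTR1 in virus-positive Merkel cell carcinoma, where the normal proteins reduce T antigen and their TEAD-binding mutants can increase it. I have no evidence that our variant behaves that way, but this spreadsheet could never tell me.

So I need a third strain, with GFP in the same vector. I'll grow all three with and without estradiol, harvest before they get sick, and use the old scatter to choose replicate numbers. For each strain I'll compute log2(induced/uninduced), then subtract GFP's value from the other two. Both tests will be two-sided so that I can detect a rise.

If only the normal protein lowers the transcript, that supports a need for Tup1 recruitment. If the variant also raises it, the old ratios overstated repression, and I'll show that rise separately. If both lower it similarly, I'll suspect another route or overexpression stress.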